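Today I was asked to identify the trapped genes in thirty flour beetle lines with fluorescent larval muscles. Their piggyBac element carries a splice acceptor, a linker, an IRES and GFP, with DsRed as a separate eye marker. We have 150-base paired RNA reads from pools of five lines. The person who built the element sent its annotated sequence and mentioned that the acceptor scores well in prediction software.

My first instinct is to pull out reads containing the linker's beginning. But that presumes the linker survives splicing. A cryptic acceptor close to GFP could eliminate both linker and IRES and still leave green larvae. The prediction score cannot exclude this, since a competing site may score similarly. I know of little evidence on how common that is, so I need a search that works in either case.

My bait will be GFP's first coding bases. I will start with 14 and lengthen the string until neither the beetle genome nor DsRed matches. I will look in both orientations and insist that the partner read belongs to GFP.

From each hit, I will walk backward until the cassette match stops, clip there, and map what lies beyond. If reads end while still inside the cassette, I will need longer sequences anchored in GFP.

A believable junction needs a preceding cassette AG and a beetle splice donor. Finally, flanking PCR will tell me which line holds each insertion, and whether it sits downstream and points the right way.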